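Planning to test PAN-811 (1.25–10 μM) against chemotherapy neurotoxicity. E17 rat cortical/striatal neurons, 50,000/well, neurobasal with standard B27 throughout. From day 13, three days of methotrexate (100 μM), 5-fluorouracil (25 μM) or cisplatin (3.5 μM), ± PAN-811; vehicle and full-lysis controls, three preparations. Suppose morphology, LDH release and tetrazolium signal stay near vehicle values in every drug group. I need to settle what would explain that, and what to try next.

If the chemotherapy-only wells match vehicle, there is no injury for PAN-811 to prevent, so the result says nothing about its efficacy. Full lysis shows that LDH can be detected, but not that these drugs can injure neurons in this medium.

The strongest suspect is standard B27, which contains vitamin E, vitamin E acetate, glutathione, catalase and superoxide dismutase. Neurons at day 13 are postmitotic and largely escape the replication-dependent killing of methotrexate and 5-fluorouracil. Oxidative stress is a plausible major route for the remaining injury, and it also contributes to cisplatin toxicity. A supplement formulated to suppress that stress, present throughout exposure, could readily hold all three modest insults below the threshold for death. It would also duplicate the antioxidant protection expected of PAN-811.

Insufficient exposure is the other candidate. Cisplatin at 3.5 μM is a modest dose, and antimetabolite injury may develop slowly in folate-rich medium. This could contribute, but raising doses first risks forcing a different kind of injury, such as death dominated by DNA damage. Assay interference is much less likely, since it would not explain intact morphology alongside two different biochemical readouts.

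The likeliest explanation is therefore that B27 antioxidants mask the toxicity. The next step is to mature the neurons as before, then on day 13 exchange into blends of standard and antioxidant-free B27 giving, for example, 100, 50, 25, 12.5 and 0% of the usual antioxidants, allowing for residual medium. Each level needs its own vehicle control, because withdrawal alone can kill neurons, and an oxidant such as menadione provides a positive control. Keeping the original doses and three-day exposure, PAN-811 should be tested at a level where vehicle wells stay healthy but the drugs cause clear, partial injury. Dose or duration should rise only if no such window appears.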